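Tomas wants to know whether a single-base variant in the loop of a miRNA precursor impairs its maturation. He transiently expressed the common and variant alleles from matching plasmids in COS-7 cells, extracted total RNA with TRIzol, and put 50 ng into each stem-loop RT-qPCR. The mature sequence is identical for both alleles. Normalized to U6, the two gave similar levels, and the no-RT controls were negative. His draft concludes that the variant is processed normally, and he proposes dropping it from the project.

Both plasmids encode the sequence being assayed, and the RNA was never treated with DNase. Plasmid carries through TRIzol and can be detected as though it were mature miRNA. If it supplies much of the signal, the alleles will look alike even when one is processed poorly. The negative controls do not settle this, because most DNA-derived signal depends on reverse transcription, probably through the enzyme copying DNA.

Tomas should reassay before dropping the variant.

1. Split each preparation into two 5 µg portions. To one, add 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor and water to 20 µL. Set up the other identically, with water replacing the DNase.
2. Keep both at 37°C for an hour. Add EDTA to 5 mM, heat to 75°C for 10 minutes and transfer to ice.
3. Take each pure plasmid through the same two treatments and the full assay. Signal that disappears with DNase confirms susceptibility and effective digestion.
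4. Read the RNA concentrations again, adjust to 2 ng/µL and use 5 µL in a 15 µL reverse transcription. His 50 ng input may depress expression relative to U6, so he should confirm that ΔCt is stable around 10–20 ng.
5. Compute ΔCt = Ct(miRNA) − Ct(U6), then estimate each allele's inflation as 2^(ΔCt treated − ΔCt mock). A value of one, within replicate error, means DNA added little.
6. Using only treated samples, calculate the variant's relative yield as 2^(ΔCt common − ΔCt variant), across independent transfections of comparable efficiency.

The evidence for this interference comes from a handful of assays and its size varies widely, so no standard correction can rescue the original numbers. If the alleles still match after verified digestion, his conclusion has support. If the variant falls lower, he should check that primary transcript levels are comparable before attributing the difference to processing.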